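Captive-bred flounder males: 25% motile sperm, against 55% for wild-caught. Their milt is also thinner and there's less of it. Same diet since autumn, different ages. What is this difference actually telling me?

Most likely your captive-bred males are at a different stage of maturity or of their spawning season. Less milt, thinner milt and lower motility together suggest that they aren't in full production. Because age and origin differ together, you can't yet blame captive breeding.

Age is the first thing I'd look at. First-time spawners often give small, poor samples and have a shorter season, so if the captive-bred fish are younger, they may simply need another year. If they are much older, try younger stock. Either way, a single sampling can catch one group at its peak and the other before or after it.

Next is urine contamination, which is common in flatfish and affects small samples most. It thins the milt and activates sperm prematurely, so it could explain much of the motility gap. Empty the bladder, dry the pore and collect with a syringe or fine catheter. Sperm moving before you add seawater, or seminal fluid osmolality well below that of clean samples, points to this. If you can't keep urine out, draw the milt straight into a syringe preloaded with about four times its expected volume of non-activating extender, since even a few minutes undiluted can cost motility. This helps in Senegalese sole but is less certain in flounder, so try both ways on a few males, alternating the order.

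A real rearing effect is also possible, since hatchery-bred males of some flatfish reproduce less well than wild ones. Weak seasonal cues, earlier nutrition or inbreeding could contribute, and a shared diet since autumn doesn't erase that history. Check that both groups have had the same winter cooling and photoperiod.

To separate these, sample six to ten males per group three times, about two weeks apart, overlapping in age or size where possible. Collect from both groups the same way. Record volume and sperm concentration, allowing for any extender, and score motility at a fixed time after activation. A gap that closes with better collection was technique, one that shifts over the weeks suggests timing, and one that persists at similar ages points to origin.

If you need crosses now, use the best captive-bred males at two to three times the usual sperm dose, with wild males as backup. For persistently low output, trial a GnRHa implant at around 25 to 50 µg/kg, which helps volume more reliably than motility.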